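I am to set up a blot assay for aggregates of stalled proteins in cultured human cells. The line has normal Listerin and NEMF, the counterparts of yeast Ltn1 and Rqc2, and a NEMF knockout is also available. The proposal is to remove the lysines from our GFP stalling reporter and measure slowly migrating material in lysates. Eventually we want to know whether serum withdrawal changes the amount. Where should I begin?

The usual move is to strip the lysines and expect aggregates, but tailing doesn't guarantee visible aggregation. In wild-type budding yeast, lysine-free GFP stalled at rare arginine codons gains tails yet shows no aggregates in plain extracts. Lysine-free Protein A ZZ on a ribozyme-cleaved mRNA gives an aggregate-like smear there, on limited evidence from gels.

Since the reason is unknown, my candidate should keep that entire layout: three N-terminal HA copies, ZZ with lysines changed to arginine, lysine-free junctions, a hammerhead ribozyme and in-frame GFP, with no intervening stop.

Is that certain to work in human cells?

No. These observations come from budding yeast, and other organisms remain open. I have to test it in our line.

I'll clear lysates gently, boil in SDS and blot up to the wells, with lysine-containing and early-stop controls in parental and knockout cells. Extract from ltn1Δ yeast carrying an ordinary reporter can check my transfer. I'll start serum withdrawal only if I see a smear near the wells that requires both stalling and NEMF.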